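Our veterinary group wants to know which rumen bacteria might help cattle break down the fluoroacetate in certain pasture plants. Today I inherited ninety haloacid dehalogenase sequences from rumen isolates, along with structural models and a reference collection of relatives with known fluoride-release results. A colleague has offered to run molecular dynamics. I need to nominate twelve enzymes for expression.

I'll decline the simulations for this purpose. Enzymes that only dechlorinate can have halide pockets just as snug as defluorinators, and can sit on the same branches. Distant residues, including the C-terminal tail, help decide specificity, so my ranking should use the entire protein.

I'll align references and rumen sequences with structural guidance, leaving the ends intact, and one-hot encode the variable columns. Then I'll fit a 1,000-tree random forest to the measured positives and negatives, tuning it by cross-validation. Rumen enzymes may be far from my references, so I must test on withheld sequence clusters and compare with nearest-homolog prediction. Should neither work, I'll simply pick twelve dissimilar proteins.

Otherwise, about nine places go to varied sequences with probabilities over roughly 0.8, and three go to lower scorers. This approach has had little testing on new enzymes, and those three will help reveal what it misses. I'll measure activity on fluoroacetate and chloroacetate, verify defluorination using purified enzyme and ion chromatography, and feed the answers back into training.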